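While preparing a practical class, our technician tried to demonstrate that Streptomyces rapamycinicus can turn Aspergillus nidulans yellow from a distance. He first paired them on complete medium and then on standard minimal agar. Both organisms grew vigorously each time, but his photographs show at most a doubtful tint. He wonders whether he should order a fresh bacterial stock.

The stock may be fine. Both media support mycelium so dense that induction is hard to see, perhaps because the inducer is spread over too much biomass. Switching to minimal agar did not go far enough.

He should make the fungus grow thinly across agar with no added carbon or nitrogen, containing 0.52 g KCl, 0.815 g KH₂PO₄ and 1.045 g K₂HPO₄ per litre. All the food goes into two 15 mm wells. One holds supplemented minimal agar and receives 1 µL of fungal spores at 5 × 10⁶/mL. The other holds M79 agar and receives 1 µL of bacterial spores at 5 × 10⁸/mL.

After roughly seven days at 30°C, the sparse hyphae nearest the bacterium should be yellow, while a plate without bacteria should stay uncoloured. The benefit is known only qualitatively and the ideal gap is unsettled, so he should rehearse with several spacings and choose one where colour comes before contact. Enclosing the bacterium in dialysis tubing will rule out hidden touching, at some cost in colour.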